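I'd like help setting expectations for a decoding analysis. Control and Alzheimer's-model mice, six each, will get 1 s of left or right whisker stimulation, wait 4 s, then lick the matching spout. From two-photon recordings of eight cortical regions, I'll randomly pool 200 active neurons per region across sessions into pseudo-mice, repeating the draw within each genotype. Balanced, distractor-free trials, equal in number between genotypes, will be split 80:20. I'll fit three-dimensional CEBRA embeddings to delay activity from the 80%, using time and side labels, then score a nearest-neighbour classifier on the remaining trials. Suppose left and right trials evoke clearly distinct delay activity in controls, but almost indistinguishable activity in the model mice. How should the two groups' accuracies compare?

It helps to follow the side information from the neurons to the score. You start with a strong left/right difference in controls and very little in the model mice. Pooling across sessions keeps each neuron's side preference but discards most shared trial-to-trial variability. That can let many faint differences add up, so 200 pooled neurons may decode somewhat better than a simultaneously recorded population. To close the genotype gap, though, the model neurons would need a reproducible side signal substantial enough to rival the controls in aggregate, which is unlikely if their activity is almost indistinguishable.

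Next the labels enter CEBRA, which is trained to pull the two trial types apart. A flexible encoder can do this using noise, so the training embedding may look well separated in both genotypes. Your score, however, comes from the other 20%, which pass through the fitted encoder as activity alone. Noise memorised from training trials does not predict the side of a new trial, so those points will land in the wrong group about half the time. Three dimensions are ample to retain a real side signal alongside time, and time itself says nothing about side in balanced trials.

Labels could reach the score if the same recorded trial contributed to both sets, through neighbouring frames or reuse in pseudo-trials. Splitting whole trials, as you describe, prevents this provided each original trial stays on one side of the split within a draw. Running shuffled labels through the whole pipeline should return about 50%.

You should expect clearly higher held-out accuracy in controls, well above chance in the regions carrying the signal, and accuracy near or slightly above 50% in the model mice. That gap would reflect a real difference in decodable delay activity, even if both training embeddings look neatly divided.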